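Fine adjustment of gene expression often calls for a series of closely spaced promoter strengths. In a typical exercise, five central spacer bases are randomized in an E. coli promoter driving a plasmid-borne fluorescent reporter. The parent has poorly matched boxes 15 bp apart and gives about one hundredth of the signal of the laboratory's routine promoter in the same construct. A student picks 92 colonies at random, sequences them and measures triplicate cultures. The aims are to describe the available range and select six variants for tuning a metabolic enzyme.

Picked colonies represent a library provided that promoter activity has not determined which cells grew. That condition can fail for promoters near the optimum. Most variants may then disappear during cloning, even when translation is weak, and the remainder show a depressed maximum and an excess of motifs that lessen transcription. Such libraries need their colony yield and composition compared with low-activity and promoterless controls.

The present library is already of the low-activity kind. Its poor boxes and short spacing are fixed, and the host routinely tolerates about a hundred times the parent's output from the same construct. Changes to a few central spacer bases are not expected to close that gap. The standard analysis therefore applies, without additional libraries.

1. Inspect the sequences. Set aside mixed clones and those with changes outside the intended positions, but retain correct clones however dim they are.
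2. Subtract medium blanks, divide fluorescence by optical density, and subtract the corresponding value for cells without a reporter. Compare cultures at the same growth stage.
3. Divide each result by that of the parent on the same plate. Calculate the mean and standard error of the triplicates, and flag values indistinguishable from background.
4. Report the median, quartiles and observed range.
5. Assess coverage. The probability that n random picks include at least one variant from the top fraction p of the library is 1 − (1 − p)^n. With 92 usable clones, this is about 99% for the top 5% and about 60% for the top 1%. Further picking improves these odds if rarer variants are wanted.
6. Choose six clones at roughly even intervals on a logarithmic scale. Restreak them and repeat the measurement on another day, since values selected from the extremes tend to move toward the middle.

The confirmed promoters can then be placed ahead of the enzyme gene and checked in that context.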